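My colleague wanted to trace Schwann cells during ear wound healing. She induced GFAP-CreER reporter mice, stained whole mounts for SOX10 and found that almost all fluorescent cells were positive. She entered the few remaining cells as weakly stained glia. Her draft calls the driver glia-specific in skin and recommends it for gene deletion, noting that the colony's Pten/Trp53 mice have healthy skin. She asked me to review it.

The claim needs a CD31 co-stain. She should locate vessels with the reporter channel hidden, then score labeled endothelial cells in confocal stacks, covering about 3,000 cells across several mice. Finding none would put labeling below roughly 0.1%. SOX10 cannot identify endothelium, and at least one GFAP-CreER line recombines in a small share of it in skin. Healthy Pten/Trp53 skin is no reassurance, because those rare cells can produce angiosarcoma in almost every animal once Ptpn12 is also lost. Only counting will show whether her line labels them.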